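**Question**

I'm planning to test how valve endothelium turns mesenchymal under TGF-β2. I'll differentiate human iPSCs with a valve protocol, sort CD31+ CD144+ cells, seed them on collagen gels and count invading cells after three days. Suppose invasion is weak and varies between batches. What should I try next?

**Best answer**

Look at what defines your starting population. Markers associated with one cell type often catch others, whose behavior then gets misattributed. Mouse geneticists meet this with Aldh1l1-CreERT2, an "astrocyte" gene-deletion tool that also reaches Schwann cells in tongue nerves.

Your gate likewise includes vascular endothelium. If those cells invade less readily, a shifting vascular share could make your valve cells seem feeble and erratic.

To find out, split live CD144+ cells into LEPR+ CLDN5− (endocardial, including valve) and CLDN5+ (vascular) fractions. Don't select on NPR3, which keeps chamber endocardium and discards valve cells. Use antibodies to extracellular epitopes, fluorescence-minus-one controls and a live vascular positive control for CLDN5. Record each batch's vascular share, then compare both fractions on gels at equal density.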